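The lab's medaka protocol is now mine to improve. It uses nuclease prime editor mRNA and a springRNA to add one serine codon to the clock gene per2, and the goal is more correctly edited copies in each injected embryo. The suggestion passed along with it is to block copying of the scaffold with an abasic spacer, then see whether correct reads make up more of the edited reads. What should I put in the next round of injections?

Correct reads can become a larger share of edited reads without becoming any more numerous. All it takes is losing some faulty edits. So the suggested test could pass while my embryos gain nothing, and I need to score exact reads against all reads.

In zebrafish embryos, the spacer takes away scaffold insertions and adds no detectable exact ones. Whether or not that reflects scaffold copying being separate from exact editing, I have no grounds to count scaffold reads as future successes. The change that pays off in zebrafish is a short homology arm, worth several times the springRNA's exact yield. I am hopeful about medaka, though not enough to drop the controls.

I will design a pegRNA with the serine codon, a 13 nt arm and a 12 nt primer-binding site, and keep the mRNA delivery. The next round will have three groups: that pegRNA, our current guide and its spacer version. After sequencing about ten embryos separately from each, I will write the guide with the highest exact fraction of total reads into the protocol.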